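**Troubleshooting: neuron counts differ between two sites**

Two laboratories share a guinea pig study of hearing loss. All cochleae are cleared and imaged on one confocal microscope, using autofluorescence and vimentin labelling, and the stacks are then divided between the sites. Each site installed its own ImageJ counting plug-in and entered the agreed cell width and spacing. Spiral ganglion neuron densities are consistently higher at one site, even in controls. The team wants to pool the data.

**Likely cause.** If the plug-in is ITCN, the sites may have different versions. The UC Santa Barbara version has an adjustable detection threshold. The one from the official ImageJ website reportedly has none and runs at 0.0. It finds roughly 1.6 times as many neurons as a person does, probably by accepting weak intensity peaks. Agreeing on width and spacing does not prevent this.

**Check.** Look for a threshold field at each site, and assume 0.0 if it is missing. Unimplanted controls should average around 20 neurons per 10,000 µm², and a mean above 30 is suspicious.

**Remedy.** Recount with the Santa Barbara version at 0.1. If that is impossible, multiply the counts made at 0.0 by 0.63 for a whole-cochlea estimate. Leave counts made at 0.1 unchanged.

**Before pooling.** The factor rests on limited evidence, so have identical areas from every turn counted blind by hand. Divide the manual total by the automated total, and prefer that ratio. Record each site's plug-in source, threshold and correction.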